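Maleimide labeling is meant to put one dye on a protein's engineered cysteine. If that cysteine is tied up in a disulfide, long incubation puts dye on amines instead, and the wrong product still glows and responds in binding assays. In general, a reaction denied its proper site may use another and yield a convincing substitute.

**Exercise**

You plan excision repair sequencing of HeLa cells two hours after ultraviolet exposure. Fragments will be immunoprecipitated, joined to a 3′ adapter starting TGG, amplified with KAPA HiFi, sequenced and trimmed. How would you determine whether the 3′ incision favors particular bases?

**Solution**

A primer also has an intended site, and may accept a substitute when that is missing. An unligated fragment corresponds to the blocked protein, and a TGG in its insert to an amine. KAPA HiFi can amplify such fragments, probably by mispriming there. Trimming deletes the TGG, moving the apparent incision toward the lesion and creating a false downstream preference.

For each read length, count how often the next three genomic bases on the read's strand are TGG. Divide by chance, the product of the three background base frequencies. If there is enrichment, especially among short reads, remove matching reads at all lengths and matching background sites. Do not add the bases back, because the true ends are unknown.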